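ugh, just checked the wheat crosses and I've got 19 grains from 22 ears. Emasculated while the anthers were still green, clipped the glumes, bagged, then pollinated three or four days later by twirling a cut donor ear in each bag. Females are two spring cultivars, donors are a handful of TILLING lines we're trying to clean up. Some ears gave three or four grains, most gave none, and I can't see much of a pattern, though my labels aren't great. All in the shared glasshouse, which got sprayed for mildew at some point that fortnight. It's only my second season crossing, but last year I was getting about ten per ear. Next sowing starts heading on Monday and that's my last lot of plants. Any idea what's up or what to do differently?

My bet is poor donor pollen, though the pattern can't prove it. In order, I'd consider these.

1. TILLING lines often have reduced fertility, and wheat pollen lasts only minutes. Cut donors just starting to flower, clip their florets, warm them until anthers emerge, and use them immediately. Tap over black card first, and only use ears that shed visibly.
2. The females may have been at the wrong stage. Wait for gaping florets and feathery stigmas, then pollinate on two successive mornings.
3. Heat or the spray may have damaged pollen or stigmas. Check the logs, aim for below 25°C, and ask that your plants be skipped during flowering.
4. Florets may have dried out or been injured, so clip less deeply and bag promptly.

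Before Monday, look at untouched ears from the last batch. Poor set on donors alone implicates those lines, poor set on everything implicates the glasshouse, and full ears point to timing or technique.

For this lot, make some crosses in reverse, since cultivar pollen is more dependable and either direction works for cleaning up. Add a couple of cultivar by cultivar controls, and tag each ear with donor and dates. Check for swelling after five to seven days, keeping late tillers for repeats. Save those 19 grains too, as a few confirmed carriers per line are enough.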